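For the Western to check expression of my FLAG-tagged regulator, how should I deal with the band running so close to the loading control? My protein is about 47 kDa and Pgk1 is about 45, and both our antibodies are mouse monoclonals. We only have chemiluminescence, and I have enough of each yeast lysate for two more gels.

I'd skip Pgk1 and use total protein as the loading control. Stain the membrane with Ponceau S for five minutes, rinse in water and image it, then destain, block and probe for FLAG. That's enough for an expression check and leaves you a spare gel. Include an untagged lysate if you have one, to identify background bands.

If you need Pgk1, load both gels identically and probe one with each antibody, staining both with Ponceau. Alternatively, borrow a rabbit antibody against something well separated, such as histone H3 (use a 15% or gradient gel), and cut the membrane.

Stripping and reprobing is my last choice, as leftover signal would overlap. If you must, do FLAG first, then confirm the strip with secondary and ECL alone before probing for Pgk1.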